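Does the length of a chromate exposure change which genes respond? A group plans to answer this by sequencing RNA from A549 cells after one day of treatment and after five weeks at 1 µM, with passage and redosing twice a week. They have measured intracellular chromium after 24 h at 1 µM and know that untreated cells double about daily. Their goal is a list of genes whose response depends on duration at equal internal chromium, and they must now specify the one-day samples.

An expression difference between the arms reflects both duration and any difference in burden. Isolating duration therefore depends on making the burdens equal.

A digest gives the burden as C = M/(N × V), where M is chromium amount, N is cell number and V is mean cell volume. If uptake adds chromium at rate u and growth dilutes it with rate constant k, then dC/dt = u − kC. Constant rates give C(t) = (u/k)(1 − exp(−kt)). With daily doubling, the plateau is twice C at one day.

However, a first-day measurement cannot establish that u stays constant. Passaged A549 cells can level off at about a third of that measurement, despite redosing and reduced growth, for reasons still unresolved. Matching the calculated plateau would then load the acute cells about six times too heavily, and ordinary dose responses would enter the gene list as duration effects.

The chronic burden must therefore be measured. Pilot that arm for two weeks, confirming a plateau with weekly samples at fixed density, medium volume and time since dosing. Centre standards on the digest equivalent of 90 µM, spanning about 20–400 µM.

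Acute burden is roughly proportional to dose. If test dose d gives burden A, dose D gives A × D/d. Setting this equal to chronic burden B yields D = d × B/A, with untreated background subtracted from both burdens. Expect roughly 0.35 µM.

That expectation has limited support, proportionality is unverified below 1 µM, and density may explain part of the gap. Test 0.1, 0.2, 0.35, 0.5 and 1 µM at the chronic harvest density, then interpolate.

Before sequencing, confirm equal burdens in sister cultures from the final harvest. Measure spent medium for depletion, and sample cells one day after feeding and just before refeeding, because genes may respond to peaks that the harvest misses.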